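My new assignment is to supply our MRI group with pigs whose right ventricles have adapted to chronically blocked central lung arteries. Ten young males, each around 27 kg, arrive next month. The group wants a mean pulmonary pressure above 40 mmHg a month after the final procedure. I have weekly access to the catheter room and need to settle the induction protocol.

I need something that both lasts and stays proximal. Clot would dissolve, while beads or short silk snippets would probably give only mild hypertension. Long silk forms lasting plugs in the big arteries, likely by tangling, so length is the thing I must protect. I can leave out carriers and drugs.

I'll cut thirty 15 cm strands of sterile size 0 silk per session and expect to use 15–30. Each goes in alone, flushed hard from a 10 mL saline syringe through a long 6 Fr sheath. I'll book three consecutive weeks for left, right and left, staying beyond the cranial lobe branch on the right.

With the pig normocapnic on room air, I'll record mean pulmonary pressure throughout and quit once it passes 40, 45 and 50 mmHg on the respective days. Falling output, mean systemic pressure under 60 mmHg or complete occlusion ends a session earlier.

Four weeks on, I expect about 50 mmHg. The evidence is thin, so I'll verify pressure and plug position in my first animals. I also need spares, since acute right ventricular failure can kill despite these precautions.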